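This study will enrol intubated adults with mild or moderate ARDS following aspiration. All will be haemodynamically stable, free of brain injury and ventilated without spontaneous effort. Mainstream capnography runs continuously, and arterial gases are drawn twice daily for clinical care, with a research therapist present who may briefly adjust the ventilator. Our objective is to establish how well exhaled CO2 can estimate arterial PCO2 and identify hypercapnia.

The primary estimate will be the PCO2 at the end of the first exhalation after a 10-second end-inspiratory hold. Ordinary end-tidal values run roughly 10 mm Hg low in ARDS, and further in hypercapnia, so a constant correction can miss high values. We will not apply a dead-space correction to the post-hold value, because the manoeuvre already removes the average gap.

After confirming that a pause is tolerable, the therapist will record ordinary end-tidal PCO2, set 10 breaths per minute at I:E 1:2 for a 4-second expiration, draw blood and immediately perform the hold. Inspired oxygen will stay unchanged, and settings will be restored afterwards. Traces showing effort or lacking a plateau will be rejected. Immediate repeats will not be averaged.

For both readings, we will report the mean difference from PaCO2 ±1.96 SD, accounting for repeated measurements within patients. We anticipate a post-hold excess of 1–2 mm Hg, with an SD around 3. Values above 48 will flag hypercapnia, although lower values cannot exclude it. Because supporting evidence is limited, blood gases will continue to guide care.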